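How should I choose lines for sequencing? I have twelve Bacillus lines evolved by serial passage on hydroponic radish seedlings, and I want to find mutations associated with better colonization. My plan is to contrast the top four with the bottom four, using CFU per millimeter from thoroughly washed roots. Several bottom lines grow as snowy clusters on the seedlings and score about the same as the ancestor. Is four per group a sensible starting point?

Check the grouping before settling its size. The clustered lines may build deep biofilms that your washing removes. If so, some excellent colonizers sit in your bottom group, and you would associate their useful mutations with poor performance.

Score the lines and the ancestor again:

1. Grow at least twelve seedlings with each for 48 hours, plus a few for pictures.
2. Dip each twice, slowly, leaving any clinging clusters alone. Take pictures before and after dipping.
3. Harvest half. Place each of the others in new medium with one sterile seedling, adding no bacteria. Shake at roughly 90 rpm for 48 hours, then dip and harvest the newcomer.
4. Vortex roots with glass sand in 1 mL of saline for five minutes, verify that clusters have dispersed, and plate.

Rank mean log CFU/mm for each harvest separately. If the orders diverge and the pictures reveal substantial stripping, base your groups mainly on the newcomers. That score blends donor load, dispersal, attachment and growth, so a candidate mutation could affect any of them.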